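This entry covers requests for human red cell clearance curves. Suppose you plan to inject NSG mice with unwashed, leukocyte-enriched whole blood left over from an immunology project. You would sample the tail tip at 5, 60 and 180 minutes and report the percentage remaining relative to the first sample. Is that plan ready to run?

The unwashed, leukocyte-enriched product is the concern, because its red cell frequencies can climb for 2–4 hours and inflate the percentage remaining. Revise the plan.

1. Substitute leukoreduced packed red cells, because they decline without rebound.
2. Equalize cell doses, because normalizing does not cancel dose effects.
3. Add a 2-minute bleed as the fixed baseline, because frequencies peak at about 1–3 minutes and cells are already missing by 5.
4. Since any baseline hides earlier loss, record raw frequencies and report baseline-normalized values as relative survival.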